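Read hastily, the failure of uncleavable matriptase to respond to soluble prostasin says that this protease must be cleaved to signal. In fact, the mutant signals when prostasin, its partner, is anchored in the membrane, probably because sharing a surface compensates for its low activity.

Similarly, a fucose sugar on one antitrypsin variant seems irrelevant to capturing elastase once the sugar chain's outermost units are removed. On untrimmed protein it helps, probably by orienting those units. Both shortcuts remove the setting that a real function needs.

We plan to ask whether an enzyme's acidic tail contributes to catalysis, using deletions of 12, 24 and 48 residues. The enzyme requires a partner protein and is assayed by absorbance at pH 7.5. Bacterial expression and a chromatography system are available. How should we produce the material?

Shortening one subunit and rebuilding its complex can remove supporting contacts along with the residues under study, making what remains seem feebler than it is. The catalytic core, like the fucose, could be present but ineffective. Like mutant matriptase, it could also be unusually sensitive to how its partner is delivered. The tail would then be wrongly labelled essential.

For enzymes of this kind, sparse evidence points to timing. A truncation can bind partner added after purification yet be active only when co-expressed, apparently because the partner chaperones it. Success in mixing full-length enzyme does not test this.

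1. Co-express each deletion, and full length, with the partner.
2. Capture through a tag on the enzyme's unaltered end, then gel filter and discard aggregates.
3. Also purify each enzyme alone for mixing.
4. Assay equal enzyme concentrations with saturating partner, normalising to full length within each route.
5. Where only co-expression gives activity, record the region as dispensable for catalysis in vitro, with a probable role in assembly.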